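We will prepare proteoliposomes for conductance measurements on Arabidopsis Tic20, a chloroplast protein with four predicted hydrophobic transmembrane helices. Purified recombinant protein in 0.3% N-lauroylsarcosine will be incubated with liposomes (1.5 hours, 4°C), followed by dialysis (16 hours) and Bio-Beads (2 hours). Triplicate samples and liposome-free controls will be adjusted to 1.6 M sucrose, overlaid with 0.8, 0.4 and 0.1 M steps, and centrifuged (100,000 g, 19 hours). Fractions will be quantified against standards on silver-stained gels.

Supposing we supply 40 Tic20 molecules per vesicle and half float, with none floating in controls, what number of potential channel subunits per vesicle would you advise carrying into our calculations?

The arithmetic gives me 40 × 0.5, or 20 per vesicle, so I ask how that could prove wrong despite clean controls. The liposome-free gradient shows that protein does not float alone, but it cannot distinguish Tic20 spanning the bilayer from Tic20 stuck to its surface. If much of it were merely stuck, I would overcount subunits and underestimate the conductance of each.

How likely is that? To halve my estimate, ten molecules per vesicle would have to remain outside the bilayer yet stay attached through a 19-hour flotation. Weakly bound protein should tend to be left behind in the dense sucrose. More importantly, Tic20 has four hydrophobic helices and meets the liposomes in detergent, which loosens the bilayer and is then removed gradually. Those conditions favour burying the helices in lipid. Protein that fails to insert is more likely to aggregate and stay at the bottom, in the half I have already discounted. I would expect surface binding to be a minor contribution. Carbonate or urea extraction before flotation could support that, but I see no reason to apply a correction for it.

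The other thing the protein gel cannot see is my denominator. If half the lipid were lost or failed to float, the recovered vesicles could still carry 40 molecules each. However, liposomes should rise efficiently from 1.6 M sucrose over that time, and a short Bio-Beads treatment usually removes only a modest share of the lipid. I would expect a small shift, well short of twofold.

I would therefore carry forward about 20 Tic20 molecules per vesicle as the average number of potential channel subunits. The number of working channels will be smaller, depending on how many subunits form a pore and what fraction is active.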